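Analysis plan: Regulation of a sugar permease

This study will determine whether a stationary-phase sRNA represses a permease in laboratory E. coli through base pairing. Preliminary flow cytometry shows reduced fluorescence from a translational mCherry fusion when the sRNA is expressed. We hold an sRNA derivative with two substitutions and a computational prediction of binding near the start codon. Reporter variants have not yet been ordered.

We will first list every plausible complement to the substituted sRNA segment across the leader and early coding region, allowing wobbles and repeating the search with the top hit masked. Sites will be compensated singly and together, because one segment may bind twice, and partial repair can then leave rescue absent and wild-type repression intact.

For each reporter and each sRNA, we will calculate empty-vector fluorescence divided by fluorescence with sRNA. Reversed specificity in any compensated reporter will support pairing. Single-site failures will count as inconclusive until additional sites have been sought and tested.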